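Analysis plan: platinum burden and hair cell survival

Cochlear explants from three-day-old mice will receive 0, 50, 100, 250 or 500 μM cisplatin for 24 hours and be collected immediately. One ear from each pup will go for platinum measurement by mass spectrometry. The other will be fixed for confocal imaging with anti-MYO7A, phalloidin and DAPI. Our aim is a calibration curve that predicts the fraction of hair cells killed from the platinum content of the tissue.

Survival will be scored from phalloidin and DAPI, with no requirement for MYO7A. Each bundle or cuticular plate above an intact nucleus counts as one cell, and the fraction lost equals 1 − (treated density ÷ control density) in matched regions.

At 500 μM, cisplatin can leave intact hair cells almost unstained for MYO7A, probably by inhibiting protein synthesis. Marker counts would therefore anchor our curve with deaths that never occurred. We will not force loss to increase with platinum. Additional explants will spend 24 hours drug-free, which should restore most staining.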